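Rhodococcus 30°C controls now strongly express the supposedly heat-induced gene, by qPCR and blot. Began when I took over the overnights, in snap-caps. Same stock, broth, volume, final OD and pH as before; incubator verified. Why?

The tubes are the likeliest cause, assuming the earlier overnights were grown in glass or a different plastic lot. I would consider three explanations, in this order.

1. The plastic is inducing the gene. Some tubes switch on R. equi vapA at 30°C, apparently through their surface rather than a leachate. The mechanism is uncertain, and other genes or species need testing, but this fits your unchanged OD and pH. Grow everything in glass, including starters, and write that into the protocol.

2. The caps are restricting air. Snap-caps seal at the second stop, and some actinobacterial stress genes respond strongly to low oxygen. Matching final OD makes this less likely, but can hide different growth curves. Leave the caps at the first stop and tilt the tubes, or use glass flasks.

3. Your timing or harvest differs. Longer in stationary phase, or waiting as a pellet, can induce stress genes. Match your predecessor's schedule and freeze pellets promptly.

To separate these, split one glass-grown starter into triplicates of glass tubes, vented snap-caps and sealed snap-caps at 30°C. Add a fourth set in glass, using sterile broth first shaken overnight in snap-caps at 30°C, and a 37°C glass control. Give the other sets broth shaken in glass, then harvest together and run the qPCR. For vapA in glass, expect a difference on the order of a hundredfold between temperatures.

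Induction in both snap-cap sets but not in 30°C glass suggests contact with the plastic or, less likely, poor mixing. Induction only in sealed tubes points to gas exchange, and induction by plastic-exposed broth to a leachate. If everything is high, have your predecessor grow and harvest alongside you. Should that fail to settle it, use well-rinsed glass flasks and dilute overnights 1:100, sampling in mid-log phase so that existing protein is diluted out.

Keep some of the suspect tubes and note the lot number. Changing polymer or supplier is no guarantee, and even lots of one product differ, so if you must use plastic, test several tubes from each lot against glass at 30°C. Repeat in glass any heat comparisons that used the affected controls, since a raised baseline understates induction.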